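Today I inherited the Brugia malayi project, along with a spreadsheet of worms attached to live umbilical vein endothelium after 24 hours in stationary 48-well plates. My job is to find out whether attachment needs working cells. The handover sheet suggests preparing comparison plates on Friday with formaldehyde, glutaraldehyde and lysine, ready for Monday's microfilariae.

These numbers come from worms gripping whatever surface I offer. Aldehydes alter that surface and can multiply binding at least tenfold, so Friday's plates would test surface chemistry. I need unfixed, inactive cells. I'll titrate sodium azide, treat for two hours at 37°C, and wash five times. Since cells can recover, I'll confirm suppressed metabolism and full coverage immediately and a day later. If binding is equivalent to live wells, ongoing metabolism isn't needed. Other groups' findings are mixed, so I'll check a fixed arm separately.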